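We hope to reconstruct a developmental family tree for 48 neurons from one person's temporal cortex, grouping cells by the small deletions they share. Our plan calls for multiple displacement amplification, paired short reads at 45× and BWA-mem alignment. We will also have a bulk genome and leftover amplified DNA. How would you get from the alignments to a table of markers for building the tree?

Missed deletions make relatives look unrelated, so settle sensitivity first. Requiring flawless linkage to a nearby heterozygous SNP, as for point mutations, drops about 30% of phaseable germline deletions in such data. That number can't be assumed for your somatic markers, but it is reason to check.

1. Find candidates whose reads reach a heterozygous SNP. Expect about a quarter to qualify.

2. In a few neurons, measure recovery of phaseable deletions known from bulk. Allow first zero, then one reference-looking read on the deletion haplotype, and never a deletion read on the other. This is the choice that matters most: one read roughly halves the misses, at the price of more false calls. Accuracy beyond one is uncharted.

3. Remove candidates with over 40% of phaseable supporting reads inverted, or with internal germline heterozygous SNPs averaging over 10% minor-allele reads.

4. For each cell and each support count k from two upward, divide the number of candidates by the number of phaseable positions with that coverage. Fit these rates to c + a × exp(−bk), where the constant represents true deletions and the decay represents errors. Use the lowest cutoff at which errors make up under 10% of expected calls. Fitting is workable, though it hasn't been shown to outperform a fixed cutoff. Exclude cells whose rates don't decay or whose fit doesn't converge.

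5. Sequence amplicons of branch-defining deletions from the leftover DNA. Most calls should confirm, but early chimeras can too. Unamplified DNA from a kindred clone would address that, though these neurons won't provide one.

6. Enter poorly covered sites as missing, and let the tree model allow for false negatives.

If step 2 shows little loss, keep flawless linkage. If one tolerated read recovers substantially more, make your marker table with that setting and the controls in steps 3 and 4.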